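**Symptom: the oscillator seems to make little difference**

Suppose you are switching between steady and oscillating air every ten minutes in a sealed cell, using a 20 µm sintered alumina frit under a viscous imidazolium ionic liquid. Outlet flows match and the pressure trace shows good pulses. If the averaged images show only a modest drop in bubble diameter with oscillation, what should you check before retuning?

A steady period that follows oscillation cannot be assumed to be an untreated control. In such cells its bubbles can be around a third smaller than the original ones, enough to erase half or more of the gap between modes. Pore wetting or leftover fine bubbles may be responsible, but the cause is unsettled.

**Check.** Plot the steady diameters in time order. Look for a stable stretch before the very first pulse, including any warm-up. If there is none, you lack a usable baseline.

**Fix.** Drain and clean the system, and dry it thoroughly. Refill, bypass the oscillator, and record steady bubbles once their size holds constant. Oscillate at equal outlet flow and divide the drop in diameter by that first value. Report steady readings taken afterwards separately, with their times since switching. Clean and dry before each repeat, and verify that the starting size returns.

**Avoid.** Simply lengthening the intervals is unreliable, because the recovery time is not established.

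Leave the tuning alone until you have judged it against a baseline taken before any pulses.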